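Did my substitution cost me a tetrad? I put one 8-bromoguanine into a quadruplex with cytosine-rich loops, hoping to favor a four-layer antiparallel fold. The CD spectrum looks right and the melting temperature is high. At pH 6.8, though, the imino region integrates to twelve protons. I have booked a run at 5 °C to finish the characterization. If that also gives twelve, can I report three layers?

Best answer: Cooling is the usual way to recover iminos, but loop motion may never slow enough. If loop C•C pairs stack on a tetrad, switching between protonated and neutral states can wipe out its four imino signals around pH 7, leaving twelve.

Instead, titrate your folded sample between pH 4.5 and 9.4 without reannealing, including 5.0 and 5.8. Integrate the fullest spectrum against a resolved single proton. Sixteen protons support four layers, provided the aromatic fingerprint and conformer ratios persist. This behavior is sparsely documented, so let the titration decide.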